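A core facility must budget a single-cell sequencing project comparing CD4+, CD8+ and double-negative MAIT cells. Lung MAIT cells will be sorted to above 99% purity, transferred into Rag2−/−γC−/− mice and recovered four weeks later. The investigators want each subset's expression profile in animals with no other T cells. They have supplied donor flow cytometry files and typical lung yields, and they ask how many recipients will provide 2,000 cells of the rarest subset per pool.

The answer depends on what the graft contains at harvest. If each host yields M recoverable MAIT cells and the rarest subset makes up a fraction f, each pool needs 2,000/(M × f) hosts, rounded up.

First consider what else grows. If conventional cells start at fraction c and expand R times as much as MAIT cells, their final share is cR/(cR + 1 − c). A starting share below 1% can approach a tenth within two weeks in these hosts. Sorting therefore cannot deliver animals free of other T cells, and depletion with anti-CD4 and anti-CD8 is needed.

It is tempting then to set f to zero for both coreceptor-positive subsets and declare the project impossible. But final abundance depends on survival, subsequent growth and any change in coreceptor expression. Antibody binding alone fixes none of these. After brief early treatment, conventional cells become undetectable, while eventual MAIT frequency and subset proportions stay close to normal. Which process explains this is unknown. The donor value of f is therefore a reasonable first estimate.

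The preparation to budget for has four steps.

1. Collect donor lungs seven days after bacterial priming.
2. Sort live CD45+ CD3+ MR1–5-OP-RU tetramer+ cells, note their subset fractions and transfer 10^5 intravenously.
3. Inject 0.1 mg of each antibody intraperitoneally on day 2 and on day 5 or 6, and end treatment there.
4. Allow at least two weeks from transfer, which the planned harvest does.

Preservation rests on limited evidence, and modest shifts matter for a rare subset. Measure M and f in a pilot with treated and untreated recipients, confirming loss of tetramer-negative T cells. Obtain M by counting, since cleanup inflates percentages, and exclude antibody masking if a coreceptor stain is blank. Put the treated values into the formula, and add antibody-only hosts for any readout of host tissue.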